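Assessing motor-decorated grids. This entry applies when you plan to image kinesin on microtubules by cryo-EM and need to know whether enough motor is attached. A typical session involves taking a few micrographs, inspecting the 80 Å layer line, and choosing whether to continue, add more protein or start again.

1. When the line is weak, change nothing yet, because disorder also weakens it. The N255K mutant looks well coated despite a weak line, though this impression is unmeasured and may not extend to other motors.
2. Align undamaged segments and sum equal numbers from your sample, wild-type decorated microtubules and bare ones, imaged alike. Density outside the wall can reveal coverage that the line understates.
3. Spin the motor with and without microtubules in matching buffer and nucleotide. Pelleting only with microtubules confirms binding.
4. Rework the grids if a binding motor gives low density. Keep samples whose density approaches wild type.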